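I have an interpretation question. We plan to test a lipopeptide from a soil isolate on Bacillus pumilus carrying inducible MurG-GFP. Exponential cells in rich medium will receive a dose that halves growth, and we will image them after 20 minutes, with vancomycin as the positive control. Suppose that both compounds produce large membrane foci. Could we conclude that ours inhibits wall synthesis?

Your argument rests on resemblance to a single reference, with no test of whether other mechanisms look the same. An enzyme can relocate because its own pathway is blocked, or because the membrane region it occupies has been rearranged. Both routes can end in a clump.

MurG is a wall enzyme, but in B. subtilis it also closely follows fluid microdomains. If that holds in B. pumilus, a compound that only depolarizes might match your control, and you would chase a wall target that isn't there.

In B. subtilis, valinomycin clusters those domains, probably by clustering MreB. MurG stays on the membrane, forming large foci while some small ones persist. Lipid II binders make large foci too, but vancomycin abolishes the small ones and nisin also displaces MurG into the cytosol. Large foci alone therefore wouldn't support your claim.

Add nisin and valinomycin references to see whether these distinctions hold in your species, starting the latter near 10 µg/mL with 300 mM KCl and a medium control. At 10 and 30 minutes, score small foci and cytosolic signal separately from large foci. Base the mechanism on DiSC3(5) and GFP-MinD for depolarization, and on GFP-MreB frames 30 seconds apart for wall synthesis. If synthesis stops, unclustered, membrane-bound MreB should overlap completely.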